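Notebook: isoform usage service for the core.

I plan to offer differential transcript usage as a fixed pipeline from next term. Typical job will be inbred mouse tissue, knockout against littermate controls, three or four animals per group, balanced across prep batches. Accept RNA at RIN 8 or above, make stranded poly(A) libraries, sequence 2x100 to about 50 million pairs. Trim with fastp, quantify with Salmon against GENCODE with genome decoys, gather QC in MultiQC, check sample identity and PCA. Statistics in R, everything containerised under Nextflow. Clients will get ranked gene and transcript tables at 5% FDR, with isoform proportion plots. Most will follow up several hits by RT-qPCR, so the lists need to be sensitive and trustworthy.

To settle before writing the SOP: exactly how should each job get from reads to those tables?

The main difficulty is that isoforms share most of their sequence, so Salmon's counts are estimates of very unequal precision. Reads can shift between similar transcripts and mimic a switch. Passing those counts straight to DRIMSeq or DEXSeq leaves this ambiguity to be absorbed as biological dispersion, which is poorly estimated from three or four animals. That risks both false hits and lost sensitivity.

Salmon's resampling measures the ambiguity directly. Swish can use it, but three against three allows only twenty label assignments, which limits a permutation method. Current edgeR instead divides each transcript's counts by its estimated assignment overdispersion, then shares variance information across genes. That suits your group sizes better.

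Other concerns carry less weight. RIN 8 and balanced batches limit differences in 3′ bias, inbred littermates largely remove mapping bias from genetic variation, and decoys catch many genomic reads. Fifty million pairs should serve moderately expressed genes, although rare and unannotated isoforms will remain weak spots.

I would fix the pipeline as follows. After fastp, run Salmon against the full, pinned GENCODE index with sequence and GC bias correction and 100 Gibbs samples. Once QC passes, import with catchSalmon in a pinned current edgeR release and divide the counts by the overdispersions. Apply filterByExpr using the groups, so isoforms expressed in just one genotype survive, normalise with TMM, and keep genes with at least two remaining transcripts. Fit glmQLFit robustly with genotype and prep batch, then run diffSplice on genotype. Report Simes gene-level and individual transcript-level results, each separately adjusted to 5% FDR. Plot per-animal proportions from TPM, since divided counts distort them, and list proportion changes to guide junction-specific RT-qPCR. I am fairly confident this gives you the best balance of sensitivity and error control, though less sure of its margin over the alternatives in any given tissue, since results differ between labs.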